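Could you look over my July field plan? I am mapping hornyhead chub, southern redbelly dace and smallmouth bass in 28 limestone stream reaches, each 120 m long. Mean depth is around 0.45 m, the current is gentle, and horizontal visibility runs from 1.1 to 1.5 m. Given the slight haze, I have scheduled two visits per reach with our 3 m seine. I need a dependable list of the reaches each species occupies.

Keep both visits, but make them snorkel surveys. For open-water fishes like yours, a small seine often yields only a third to half as many detections. Haze lowers netting success too, and snorkeling can stay ahead down to roughly 1 m visibility. Your depths also benefit an observer while doing nothing for the seine.

In good daylight, work upstream at about 2 m per minute through all wadeable habitat, with one or two observers according to width. Measure visibility on arrival, and bring out the net if it falls below 1 m.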